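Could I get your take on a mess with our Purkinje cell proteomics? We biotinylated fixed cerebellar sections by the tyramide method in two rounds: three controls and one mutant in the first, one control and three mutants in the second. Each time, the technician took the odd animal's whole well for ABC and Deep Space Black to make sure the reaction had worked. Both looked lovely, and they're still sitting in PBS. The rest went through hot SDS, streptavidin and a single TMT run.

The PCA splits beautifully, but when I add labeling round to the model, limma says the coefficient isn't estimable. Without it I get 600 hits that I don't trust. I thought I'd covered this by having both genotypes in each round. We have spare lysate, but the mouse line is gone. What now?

Process the two stained wells in PBS, keeping them cold and unmounted until then. Your design was sound, but those animals were the only ones separating genotype from round. The run compared three round-one controls with three round-two mutants, so the PCA split and 600 hits could reflect either, and no batch correction can separate them.

Sections stained with ABC and Deep Space Black still enrich on streptavidin and give protein abundances similar to unstained ones, probably because hot SDS strips avidin from the covalently attached biotin. Small effects on individual proteins remain possible, and recovery is less certain after storage or from little tissue.

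1. Photograph the sections, then pilot a small piece. If you can, also compare stained and unstained halves of labeled wild-type cerebellum to check for a staining effect at your input.
2. Extract using your original protocol, provided it is as harsh as sonication in 4% SDS, 1% deoxycholate and 50 mM TEAB followed by an hour at 99°C. Black residue alone doesn't mean failure, so judge by protein yield and a streptavidin blot of input and flow-through.
3. Once capture is confirmed, extract the rest and enrich it alongside spare lysate from the other six, with equal protein input and one bead lot.
4. Run all eight in one new TMT set, since running the two alone would add another batch difference. Compare stained and unstained channel totals before normalization.
5. Fit genotype plus round, then check whether adding staining status changes the conclusions. That term is estimable because one stained animal is a mutant and the other a control, although it can't be distinguished from a genotype-by-round interaction.

The quickest readout is whether the rescued animals follow their genotype or their round across your 600 hits. Much rests on those two, so favor proteins that change in the same direction in both rounds.

If recovery fails, report the comparison as confounded and test leading candidates by immunostaining any remaining sections together. Unenriched lysates can also support genotype effects, since total protein should depend much less on labeling round, though Purkinje signals will be diluted.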